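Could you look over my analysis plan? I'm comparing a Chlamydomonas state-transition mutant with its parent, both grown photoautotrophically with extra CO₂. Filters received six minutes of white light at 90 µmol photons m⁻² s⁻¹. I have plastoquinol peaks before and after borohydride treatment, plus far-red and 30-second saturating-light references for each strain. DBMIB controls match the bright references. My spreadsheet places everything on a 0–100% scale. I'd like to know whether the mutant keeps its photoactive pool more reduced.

Remove any cap from that spreadsheet, because it could flatten two different strains to the same 100%. A 30-second reference captures only rapidly accessible plastoquinone, which may be about half the total. Five minutes of moderate light can reduce around two-thirds. Your DBMIB control supports saturation during the brief exposure but sets no limit at six minutes.

1. Divide each untreated plastoquinol signal by its borohydride-treated partner to get F, the reduced fraction of total plastoquinone. Make this your main comparison, and show both references and the light conditions beside it.
2. Calculate 100 × (F − F_ox)/(F_red − F_ox) with each strain's own oxidized and reduced references. Label it an index that can exceed 100%, since it is not a literal thylakoid redox percentage.
3. Propagate the reference errors, which a denominator near 0.3 magnifies.
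4. If either strain overshoots, follow F and total plastoquinone per cell over time to look for gradual recruitment or synthesis.

Exchange with storage pools probably explains the excess, although it has not been observed directly. It could influence scores below 100% too.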